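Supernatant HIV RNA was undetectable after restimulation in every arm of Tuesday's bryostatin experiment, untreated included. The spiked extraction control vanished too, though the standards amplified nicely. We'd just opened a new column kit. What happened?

My bet is that the ethanol wasn't added to the new kit's wash concentrates, so the RNA washed off the columns. Losing the spike makes this a technical failure that says nothing about bryostatin.

Check the bottles and ask whoever opened them. If in doubt, make up fresh ones with 96 to 100% ethanol as labelled. Next, check that carrier RNA went into the lysis buffer and alcohol was added before binding.

Extract spiked medium with the corrected kit and an old or borrowed one, and run spike RNA directly in the RT-qPCR. If that direct reaction fails too, suspect the spike stock or, if your standards are DNA, the reverse transcription.

Once recovery is back, re-extract Tuesday's leftover supernatant, keeping it at -80°C until then.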